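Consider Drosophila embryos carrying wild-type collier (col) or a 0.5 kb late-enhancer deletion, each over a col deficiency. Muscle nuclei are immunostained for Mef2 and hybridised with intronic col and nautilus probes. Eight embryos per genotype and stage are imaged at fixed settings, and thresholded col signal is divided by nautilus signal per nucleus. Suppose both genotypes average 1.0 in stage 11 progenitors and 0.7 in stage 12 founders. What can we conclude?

Intronic hybridisation measures transcription because introns are generally removed and degraded quickly, leaving a spot of nascent RNA at the active gene. It relies on accessible, fixed nuclei and resolvable spots, both of which Drosophila embryos provide. Mef2 identifies the muscle nuclei, and the deficiency leaves one col allele in each genotype, so the comparison is like for like. Stable mRNA inherited from earlier stages will not conceal a loss of transcription.

Normalisation additionally assumes that nautilus is unaffected by the deletion. Since both genes participate in muscle identity, reduced Col could conceivably lower nautilus and hide a defect. To give identical ratios, however, nautilus would have to fall in proportion to col at both stages, despite the delay needed for Col protein to change. That is unlikely, and the raw nautilus intensities offer a direct check. The reference is less secure between stages, because nautilus is itself developmentally regulated.

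Thresholding could also hide a defect if nuclei with no col spot were discarded. This would require many mutant nuclei to be silent while the rest transcribed normally. Nothing here suggests that, and selecting nuclei by Mef2 and position allows silent ones to be counted.

The supported conclusion is that the 0.5 kb deletion has no detectable effect on col transcription in stage 11 progenitors or stage 12 founders. Other regulatory sequences, plausibly including the early enhancer, suffice at those times. The 30 percent decline occurs in both genotypes and so is not caused by the deletion, although it is a decline relative to nautilus and need not be an equal fall in col itself. The deleted element may still be required later, which would be tested by examining nuclei of the growing muscle at stages 13 to 15.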